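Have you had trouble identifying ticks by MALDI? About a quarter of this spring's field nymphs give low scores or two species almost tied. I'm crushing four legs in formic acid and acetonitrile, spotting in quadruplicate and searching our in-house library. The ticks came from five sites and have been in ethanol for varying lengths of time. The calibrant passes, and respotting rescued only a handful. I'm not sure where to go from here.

My best bet is weak or altered spectra from ethanol storage, made worse by how little protein nymph legs provide. A passing calibrant and little gain from respotting point to the extracts or the library.

First, sort the failures by storage time and site, and compare their raw spectra with good ones.

- If failures rise with storage time, suspect ethanol, especially if your references came from fresh or frozen ticks. Rinse the legs in water and dry them completely before extraction, overnight if convenient. Storage also changes the profile, so add references preserved for similar periods.
- If spectra have few, weak peaks regardless of age, suspect extraction. Try about 10 µl each of 70% formic acid and 50% acetonitrile, homogenise thoroughly with glass powder or a close-fitting pestle, spin, and spot 1 µl. Overlay with fresh HCCA once dry.
- If spectra are strong and reproducible but score poorly, particularly at one site, suspect a library gap. Add several confirmed nymphs per species, since adult references can match nymphs poorly.
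- If the same two species keep tying at good scores, they may be close relatives, or a reference may be mislabelled. Cluster the library spectra and recheck any that sit with the wrong species. A tie between two low scores simply means no identification.

Next, sequence mitochondrial 16S or COI from the remaining bodies of 15 to 20 failures across the sites, plus a few successes. That shows whether you have missing species or familiar ones with poor spectra, and confirmed specimens with clean spectra can become new references. Before naming those, check that each sequence clusters with several independently identified members of its species and that the other plausible species have records for that marker, since even a perfect GenBank match can carry the wrong name. If in doubt, check morphology and sequence the other marker. Then search your existing spectra again, which may rescue many without further extraction.

Try any protocol changes on expendable nymphs first, because each problem tick has only four legs left. For those that still fail, use morphology and sequencing. Next season, freeze ticks without ethanol if you can, and store the references the same way.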